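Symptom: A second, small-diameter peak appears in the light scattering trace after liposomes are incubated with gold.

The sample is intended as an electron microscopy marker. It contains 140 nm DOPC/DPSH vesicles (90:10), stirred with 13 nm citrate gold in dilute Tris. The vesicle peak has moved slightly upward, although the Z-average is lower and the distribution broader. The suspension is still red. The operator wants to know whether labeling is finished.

Likely cause: The small peak is unattached gold. DPSH supplies an anionic phosphate along with its thiol, and dilute buffer barely screens the resulting repulsion of citrate particles. Sulfur cannot bond to metal it never touches. The fitted vesicle peak can drift upward even without binding.

Remedy: Measure the bare vesicles' zeta potential in your buffer. If it is negative, reverse it before adding gold.

1. Extrude DOPC/DOTAP/DPSH at about 65:25:10 by mass and verify that it reads positive.
2. Pipette 100 µL at 3 mg/mL into 220 µL of stirring colloid (roughly 1 mM gold atoms).
3. Continue stirring for two hours at room temperature.

For a fixed formulation, titrate 9 mg/mL liposomes with 1 M HCl until positive, possibly near pH 2. Use the same volumes, adding 50 µL every three minutes. Stir for two hours, dialyze overnight against cold Tris, and check the pH. Acid added to gold alone will aggregate it.

Verification: Look for a Z-average roughly 15–45 nm above bare vesicles, no extra peaks, and polydispersity around 0.2 or less.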